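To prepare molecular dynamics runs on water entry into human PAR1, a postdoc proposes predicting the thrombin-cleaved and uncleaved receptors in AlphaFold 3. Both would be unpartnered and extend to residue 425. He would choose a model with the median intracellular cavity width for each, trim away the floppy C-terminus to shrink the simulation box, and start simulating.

Choosing a median model and trimming afterward assumes that the cavity was predicted empty. In unpartnered human PAR1, AlphaFold 3 frequently fills it with the C-terminal tail, and trimming leaves the helices exactly where they were built.

He should inspect about 25 models per form. If tails enter, he should rerun the same seeds with inputs ending at residue 390 and compare width distributions, since insertion need not alter every form. If either distribution shifts, he should report that and choose both starting structures from the shortened predictions.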